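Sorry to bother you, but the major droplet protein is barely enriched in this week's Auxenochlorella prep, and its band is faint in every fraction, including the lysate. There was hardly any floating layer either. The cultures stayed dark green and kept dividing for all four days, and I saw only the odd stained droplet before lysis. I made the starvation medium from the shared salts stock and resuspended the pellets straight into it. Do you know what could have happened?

It sounds as though the cells never starved, so there were few droplets to isolate. Nitrogen-starved cultures should yellow and slow down. My best bet is that the shared salts contain ammonium or nitrate, so check the recipe, along with any additions such as glycine or yeast extract. Carryover from the unwashed pellets is the other candidate, though less likely to sustain four days of growth.

Make fresh nitrogen-free medium, keeping your usual carbon source, and wash the cells twice in it before resuspending. To confirm the cause, run a small flask of washed cells in the old medium alongside. If only that one stays green, the medium is responsible.

Before the next prep, check for yellowing and plentiful stained droplets at 48 to 72 hours.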